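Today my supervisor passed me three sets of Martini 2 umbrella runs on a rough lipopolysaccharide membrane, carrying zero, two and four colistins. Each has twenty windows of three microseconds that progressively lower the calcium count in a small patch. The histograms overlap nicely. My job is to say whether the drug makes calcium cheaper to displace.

Overlap cannot tell me whether the patch still moves. In this model, calcium loss can freeze the headgroups and their water, and colistin lowers the depletion needed, which might flip my answer. For every window's final microsecond, I will map time-averaged calcium, core and water densities and compute phosphate fluctuations, √⟨|x − ⟨x⟩|²⟩. Pinpoint water spots, with fluctuations below those of the unbiased, drug-free membrane, will flag freezing. As a precaution, I will compare profiles only where all three sets remain mobile. Failing that, I will report freezing and displacement as inseparable.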